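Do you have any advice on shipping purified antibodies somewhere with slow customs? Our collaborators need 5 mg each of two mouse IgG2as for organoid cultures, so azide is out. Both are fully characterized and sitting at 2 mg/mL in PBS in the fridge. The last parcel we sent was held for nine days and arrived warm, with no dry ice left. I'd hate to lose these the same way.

I'd ship them as sterile liquids, packed on the assumption that they'll arrive warm. Most IgGs tolerate a couple of weeks at room temperature in PBS, so without azide your main risk is microbial growth.

1. Filter each through a low-binding 0.22 µm membrane in a hood, keeping them at 2 mg/mL.
2. Aliquot into sterile, endotoxin-free O-ring tubes, nearly full to limit aggregation from shaking.
3. Pack in a sealed bag with absorbent, inside an insulated box with refrigerated gel packs and a temperature logger.
4. Have your collaborators confirm permits and approve the paperwork first, as animal-origin declarations often cause holds. Describe them as purified, non-infectious mouse antibodies for research, and state any bovine serum exposure.
5. Ship on a Monday with their customs broker alerted. Send half first if you have no spare stock.
6. Keep reference aliquots, and have the recipients spin theirs and compare A280 and binding with your values.

If you have time, hold an aliquot of each at 37 °C for two weeks, then check size exclusion and binding. If they pass, another delay is unlikely to hurt. If either fails, use a specialist courier that replenishes refrigerant during customs holds. Lyophilizing with about 5% trehalose in a low-salt buffer is also good for repeat shipments, provided you test reconstitution first.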